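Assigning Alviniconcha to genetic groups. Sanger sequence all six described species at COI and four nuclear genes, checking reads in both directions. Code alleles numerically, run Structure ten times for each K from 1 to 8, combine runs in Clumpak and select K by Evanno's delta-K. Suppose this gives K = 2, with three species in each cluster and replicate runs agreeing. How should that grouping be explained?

I first need to consider what delta-K rewards. It finds the sharpest bend in the likelihood curve, which tends to fall at the deepest division when groups are nested. With six species in two lineages, moving from one cluster to two can bring an enormous gain, overshadowing real improvements at higher K. That is easily enough to hide species here. Agreement among runs tells me only that this split is stable.

Could the three species in each cluster really be one gene pool? I would need to see extensive allele sharing and no further subdivision, and delta-K establishes neither. Numerical coding also discards how different the alleles are, and five loci offer limited resolution, so even distinct species could remain merged.

I would explain K = 2 as the uppermost level of structure, probably two groups of related species, with finer groups undercounted. It does not justify reducing six species to two or inferring interbreeding within clusters. I would inspect likelihoods and assignments at K = 3 to 8, rerun Structure separately within each cluster, and compare the results with COI and nuclear gene trees. I expect further species-level groups to emerge, although the nuclear loci may not separate all six.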